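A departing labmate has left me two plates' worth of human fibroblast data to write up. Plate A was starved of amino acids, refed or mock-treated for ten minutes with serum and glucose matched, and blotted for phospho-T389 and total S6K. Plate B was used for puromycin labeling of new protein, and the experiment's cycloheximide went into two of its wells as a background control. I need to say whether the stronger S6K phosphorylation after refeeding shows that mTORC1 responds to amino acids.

Seeing cycloheximide and phospho-S6K on the same notebook page makes me check which cells got what. The trouble comes when signaling is measured in cells whose translation has been blocked. Short-lived inhibitors of mTORC1, potentially including NPRL2 in GATOR1, then decay without being renewed, and any activation can no longer be assigned to amino acids alone.

Here the drug went only into plate B, as did the puromycin. Every S6K lane came from plate A, where amino acids were supplied directly and neither compound was present. Nothing done to the labeling wells could have removed NPRL2 from those cells. The straightforward interpretation holds, and there is no call for extra turnover measurements.

What remains is routine densitometry. I will confirm that the bands are not saturated, express each phospho-T389 value relative to its total S6K, and summarize refed against mock across the repeats. I will describe the increase as mTORC1 activation by amino acid refeeding. The two cycloheximide wells will serve their intended purpose of setting the background for the protein synthesis panel.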